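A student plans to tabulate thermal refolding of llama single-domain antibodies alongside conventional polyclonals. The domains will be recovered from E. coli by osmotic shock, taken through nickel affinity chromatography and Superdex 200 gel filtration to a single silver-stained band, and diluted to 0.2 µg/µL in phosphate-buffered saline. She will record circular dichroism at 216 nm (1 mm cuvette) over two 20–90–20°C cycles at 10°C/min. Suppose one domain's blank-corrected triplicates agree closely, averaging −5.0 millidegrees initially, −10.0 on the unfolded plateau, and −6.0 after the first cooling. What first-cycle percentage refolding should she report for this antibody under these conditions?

Your calculation compares the signal recovered on cooling with the signal change on unfolding. Heating shifts it by 5.0 millidegrees and cooling restores 4.0. The direction is reasonable, because these domains often have weak native ellipticity near 216 nm and become more negative when unfolded. At 0.2 mg/mL in a 1 mm cell, your readings correspond to roughly −2,750 and −5,500 deg cm² per dmol of residues, which are plausible values. Absorbance from protein and PBS should be only a few tenths, comfortably short of saturating the measurement.

I would consider whether an irreversibly unfolding contaminant could supply the missing 1.0 millidegree. It would have to account for a fifth of the transition, meaning roughly 20% of the protein at a similar signal per mass, or several percent if strongly helical. That is unlikely after affinity purification, gel filtration and a single silver-stained band. Gel filtration also removes existing aggregates, and periplasmic expression favours correct disulfides. Unlike the polyclonals, this is one sequence, so you are not averaging over antibodies with different stabilities.

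The ramp is also fairly quick, taking seven minutes each way. A thermal lag of roughly 10–30 seconds would shift apparent melting temperatures by about 2–5°C, but matters little here because you reach an unfolded plateau and finish far below the transition. Small domains generally fold in seconds to minutes. A slower fraction involving proline isomerisation, or some aggregation at roughly 14 µM, could contribute to the shortfall, but both belong to recovery under this protocol.

She should report 80% first-cycle refolding, calculated as 100 × [−6.0 − (−10.0)] / [−5.0 − (−10.0)]. She should describe it as recovery of the CD signal at 216 nm and give the concentration, buffer and ramp rate, since the figure does not itself measure recovered antigen binding.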